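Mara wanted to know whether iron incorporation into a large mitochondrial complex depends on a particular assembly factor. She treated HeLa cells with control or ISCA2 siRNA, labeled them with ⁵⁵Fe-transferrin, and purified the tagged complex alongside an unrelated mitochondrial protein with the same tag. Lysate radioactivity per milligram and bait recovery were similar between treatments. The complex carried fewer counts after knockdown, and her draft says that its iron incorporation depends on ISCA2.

Her reading holds. The comparison becomes unreliable when a core factor such as ISCU2 is removed. Those cells act iron-starved and overload their mitochondria, so resin counts may rise even as a real cluster disappears. Specificity is then better tested by depleting the subunits that ligate the cluster.

Mara removed ISCA2, a late factor whose loss avoids that overload, and her lysate counts confirm comparable labeling. She can finish the ordinary analysis. She should divide resin counts by input protein, confirm that the complex from control cells exceeds the unrelated bait, and report the decrease with its variation across replicates. Experience with these pull-downs differs between laboratories, so she should keep checking lysate iron and control resin in each repeat.

Her sentence also claims the right amount. Dependence on ISCA2 does not establish a [4Fe-4S] cluster, since the effect could pass through another protein needed to build the complex. A partner blot will show whether assembly changed, while cluster type would take spectroscopy or a structure.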